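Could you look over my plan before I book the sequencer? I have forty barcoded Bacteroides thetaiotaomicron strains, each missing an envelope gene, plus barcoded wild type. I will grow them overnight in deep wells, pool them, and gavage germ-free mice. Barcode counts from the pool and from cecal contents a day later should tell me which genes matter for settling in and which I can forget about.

Add a second pool, harvesting every strain in exponential phase. Envelope mutants can look normal after overnight growth and may pass through bile before dividing again, so a severe defect can read as neutral. Match the pools for handling and plated viable dose, and sequence both. For each mouse, divide the recovered mutant/wild-type barcode ratio by that in its own input, then compare the logs between pools. How often this masking happens is unknown, so let your comparison decide. Set a gene aside only if its index is near one from both pools.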